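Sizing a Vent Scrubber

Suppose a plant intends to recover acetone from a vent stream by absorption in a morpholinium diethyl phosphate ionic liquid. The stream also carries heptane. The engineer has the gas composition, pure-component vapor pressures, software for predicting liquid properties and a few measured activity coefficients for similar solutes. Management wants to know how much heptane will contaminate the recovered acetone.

Dilute uptake follows x = p/(γ∞ × psat), so overestimating γ∞ hides contamination. Running COSMO-RS entirely at BP-TZVPD-FINE would understate heptane uptake roughly tenfold. Reserve FINE for acetone, since it handles ketones, alcohols and ethers best. For heptane, use inexpensive BP-SVP-AM1, usually the closest for hydrocarbons. Its γ∞ is low, though less so than BP-TZVP's, so test the design against a twofold error.

This pattern is not reported everywhere. Confirm it by running all three levels for the measured solutes and keeping, per family, the smallest root mean square of ln(predicted/measured).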